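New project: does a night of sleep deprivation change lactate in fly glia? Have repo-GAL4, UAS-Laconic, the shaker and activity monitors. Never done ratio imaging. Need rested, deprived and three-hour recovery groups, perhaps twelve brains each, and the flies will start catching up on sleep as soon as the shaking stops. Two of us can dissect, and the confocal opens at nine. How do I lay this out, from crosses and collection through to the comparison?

Stagger the treatments so that all three groups are dissected at the same circadian time, and keep each deprived fly shaking until its turn. Fix the brains as you go. Relative Laconic differences can survive brief cold fixation, so collection need not wait for the confocal.

1. Cross repo-GAL4 to UAS-Laconic at 25°C. Collect one sex, entrain for three days, and load monitors at about five days old for two baseline days.
2. Set lights-on to 09:00. Shake for two seconds at random within every twenty, for twelve hours. For dissection from 09:00, shake recovery flies from 18:00 to 06:00 and deprived flies from 21:00. Their deprivation windows differ, so confirm sleep loss and rebound in both. Keep rested flies away from vibration.
3. Run three mornings with four brains per group, rotating groups and dissectors. Transfer recovery flies off the shaker in matching order.
4. Dissect in PBS and transfer promptly to ice-cold 4% paraformaldehyde for 30 to 45 minutes, keeping timings identical. Rinse, mount in one medium and image that day.
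5. Excite at 440 to 458 nm and collect 470 to 500 nm (mTFP) and 525 to 560 nm (Venus), with constant, unsaturated settings.
6. Calculate background-subtracted mTFP/Venus, which rises with lactate, in the same region of each brain. Compare groups by ANOVA with day as a block.

Practise first, since fixed glia may not respond as mushroom body neurons do. Bathe fresh brains in 40 mM lactate or PBS before fixing, and include sensor-free brains for autofluorescence. If lactate gives no shift, image live in HL3 saline ten minutes after dissection. If dissection seems to erase the difference, image through a head window in living flies.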